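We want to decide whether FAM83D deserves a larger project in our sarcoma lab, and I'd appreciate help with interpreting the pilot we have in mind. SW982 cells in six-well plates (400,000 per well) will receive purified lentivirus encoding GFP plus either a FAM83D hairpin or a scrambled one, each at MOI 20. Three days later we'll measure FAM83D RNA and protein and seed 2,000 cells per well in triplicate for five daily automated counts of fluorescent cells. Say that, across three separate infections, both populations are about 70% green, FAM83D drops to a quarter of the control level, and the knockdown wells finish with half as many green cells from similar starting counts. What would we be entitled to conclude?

Infection stress could slow growth, but it would have to differ substantially between the arms. Both receive purified virus at the same dose, and 70% green implies roughly 1.2 effective transductions per cell in each, assuming Poisson delivery. With three days of recovery and similar starting counts, shared stress is unlikely to explain a twofold gap.

Crowding could also distort the curves. Assuming a doubling time of roughly 36 hours, 2,000 cells become 13,000 to 20,000 over four to five days. That might approach confluence in a 96-well plate, but it would restrain the controls first and shrink the difference. The observed gap amounts to one lost doubling out of about three.

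The remaining risk is that the hairpin also represses other transcripts, which a scrambled sequence cannot test. This could produce an effect of this size, so it limits definitive attribution, although it does not undermine the case for following up.

The result would show that a hairpin lowering FAM83D by 75% reproducibly halves the final yield of transduced SW982 cells, supporting a role in their growth or survival. Counts alone cannot separate slower division from increased death. That is a positive pilot, and the larger project should begin with an independent hairpin or a hairpin-resistant rescue.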